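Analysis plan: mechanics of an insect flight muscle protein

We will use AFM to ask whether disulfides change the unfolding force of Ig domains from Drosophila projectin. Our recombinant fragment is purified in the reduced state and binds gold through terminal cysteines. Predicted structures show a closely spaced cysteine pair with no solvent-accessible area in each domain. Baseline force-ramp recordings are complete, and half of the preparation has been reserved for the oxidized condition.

The lack of solvent access matters more than the close spacing. Such pairs may stay mostly reduced through days in peroxide alone, leaving us with two nearly identical conditions.

We will therefore supplement 0.3% hydrogen peroxide with 1 mM CuCl₂ for an overnight reaction in buffer without chelators or reductants. Parallel portions will be held at 4 °C and room temperature. Each will then receive 20 mM TCEP for 30–60 minutes on ice, to reopen the gold-binding cysteines while preserving buried bonds, followed by gel filtration.

Events will be assigned by length, allowing about 0.4 nm less contour length per enclosed residue. Conversion will be the share of unfolding events that are shortened, with untreated protein as the reference. Delayed rearrangement steps will be excluded, and ramps will run high enough to unfold the potentially stronger reduced domains.

These conditions are borrowed from a small number of titin constructs and may need adjusting. We will adopt the temperature that gives the best conversion with acceptable intact mass and aggregation, then compare unfolding forces between shortened and full-length events.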